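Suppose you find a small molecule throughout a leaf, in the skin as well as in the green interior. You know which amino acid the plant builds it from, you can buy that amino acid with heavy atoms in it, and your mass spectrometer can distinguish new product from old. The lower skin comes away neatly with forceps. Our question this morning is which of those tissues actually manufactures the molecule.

Most of you would separate the tissues and feed each one, hoping to eliminate transport. But an isolated tissue may not keep what it makes. Lupin epidermis is a major alkaloid producer, yet a few hours in medium leave it almost empty. Cell death, metabolism or export could be responsible, so testing the medium may not help. Other species may behave differently, which you can check by measuring the unlabeled compound before and after incubation.

So label first and dissect afterward. Stand whole detached leaves with their petioles in the precursor. Take at least three at each of several times over a day, including early ones, before the product spreads. Peel at harvest and freeze immediately.

You must then distinguish synthesis from transport. First, find which tissue leads in both the amount of labeled product and the percentage of its product that is labeled. Second, measure labeled precursor, because the leader might merely be better supplied. Third, confirm the location through enzyme expression or imaging, because feeding alone cannot exclude fast import.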